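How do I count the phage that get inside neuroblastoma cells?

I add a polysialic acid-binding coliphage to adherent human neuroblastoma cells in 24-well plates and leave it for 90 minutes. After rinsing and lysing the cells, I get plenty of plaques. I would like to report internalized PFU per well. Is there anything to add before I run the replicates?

Best answer: Yes, remove the surface phage, which also forms plaques. Acid can harm the cells yet leave phage attached, and proteases inactivate it only partly, so use competition. Incubate the rinsed cells three times, for five minutes each at 37 °C, in fresh medium containing 1 mg/mL polysialic acid. This occupies the phage's binding sites, letting five PBS washes carry it away. In every assay, process matched cells identically without lysing them, and report lysed PFU minus unlysed PFU. Trust the difference only when the unlysed count is a small fraction of the lysed count.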